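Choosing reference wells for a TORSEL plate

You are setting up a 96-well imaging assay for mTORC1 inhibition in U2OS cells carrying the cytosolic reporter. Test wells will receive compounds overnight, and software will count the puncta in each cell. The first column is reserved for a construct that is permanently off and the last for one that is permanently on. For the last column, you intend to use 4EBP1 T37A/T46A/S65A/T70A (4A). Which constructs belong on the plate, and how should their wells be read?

Puncta counts can still climb after the four major mTORC1 sites have been removed from the reporter. Torin1 increases 4A puncta in both U2OS and 293T cells. A column of untreated 4A therefore reads below the true maximum, and a rule that discards anything active in 4A would discard Torin1. One or more of the remaining serines and threonines hold 4A back. Their phosphorylation is a likely reason, though it is unproven.

Set up the plate in this order.

1. Fill the last column with a reporter in which all 4EBP1 serines and threonines, the major four included, are alanines. It clusters constitutively, and Torin1 adds nothing.
2. Fill the first column with the eIF4E-binding mutant Y54A/L59A, which forms no puncta with or without Torin1. The four-aspartate reporter is a less dependable choice, because it responds mildly in highly expressing cells.
3. Qualify the controls before running compounds, as findings on 4A vary from one laboratory to another. Expose wild type, 4A and the complete alanine mutant to vehicle or 50 nM Torin1 for 12 hours.
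4. Restrict the analysis to a shared fluorescence range. Report both the count per cell and the percentage of cells exceeding ten puncta.
5. Look at wild type first, since the comparison means nothing unless it responds. Then ask whether treated and untreated 4A both match treated wild type. If either does not, 4A cannot define the maximum or disqualify a compound.
6. Retain compounds that increase puncta in wild type and 4A alike, and verify them with blots for endogenous phospho-S6K and phospho-4EBP1. An unchanged count in the saturated control says nothing about whether they work through reporter phosphorylation.

Run the assay with Y54A/L59A in the first column and the complete alanine mutant in the last.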